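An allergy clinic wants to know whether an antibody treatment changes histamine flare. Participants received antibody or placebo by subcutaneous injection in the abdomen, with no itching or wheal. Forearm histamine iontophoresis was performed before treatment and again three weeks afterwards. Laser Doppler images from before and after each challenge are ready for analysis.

Define flare area F as pixel area times the number of connected pixels lying more than two standard deviations above the site's resting mean. As an approximation, write F = H + J, where H comes from the challenge and J from any recent injection within the imaged field.

A comparison of drug with control then gives ΔF = ΔH + ΔJ. It isolates the challenge response only when ΔJ is zero.

Lack of itch and wheal cannot establish that condition. For a fresh 100 µl intradermal injection, J is near 3 cm² with saline and some 3–4 cm² greater with 1 mg of furosemide. Not every lab finds the same, so when injecting at the test site, check J by imaging each solution without a challenge.

The clinic's injection was abdominal and three weeks old. Its local flare has no part in a forearm image, so J = 0 in both groups and ΔF = ΔH.

Proceed normally by regressing follow-up area on treatment group and pretreatment area. Report the treatment coefficient and its confidence interval.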